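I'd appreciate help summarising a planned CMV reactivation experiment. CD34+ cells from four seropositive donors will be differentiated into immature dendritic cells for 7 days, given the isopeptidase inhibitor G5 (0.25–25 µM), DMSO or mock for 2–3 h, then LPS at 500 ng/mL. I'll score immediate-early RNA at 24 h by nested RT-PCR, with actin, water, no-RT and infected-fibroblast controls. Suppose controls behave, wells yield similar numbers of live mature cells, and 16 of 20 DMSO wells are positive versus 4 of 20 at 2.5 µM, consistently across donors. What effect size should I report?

I'm starting from what is measured: nested RT-PCR gives a yes or no for each well, so my comparison is 80% positive with DMSO against 20% with G5. That describes how often reactivation is detectable, without measuring how much RNA each well makes.

I wonder whether G5 could simply prevent the maturation that reactivation depends on, since an isopeptidase inhibitor can disturb host signalling and survival. To explain this drop, though, it would have to reduce the number of live mature cells severalfold. The wells yield similar numbers, so I can set that explanation aside at 2.5 µM. The result still doesn't identify which enzyme, viral or cellular, is the relevant target.

I also consider that a positive well may contain several reactivating cells. If events are independent and wells are comparable, a Poisson calculation gives roughly 1.6 detectable events per DMSO well and 0.22 per treated well, about a sevenfold reduction. That depends on assumptions about latent load across donors, so I would keep it secondary. It doesn't undermine the observed proportions, provided I name the endpoint accurately.

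I would report that 2.5 µM G5 reduced the proportion of wells positive for immediate-early RNA from 80% (16/20) to 20% (4/20), a risk ratio of 0.25. That is a 75% relative reduction, or 60 percentage points, consistent across four donors and with similar yields of live mature cells. A rough 95% interval for the ratio from the pooled counts is 0.10 to 0.62, with the final interval coming from an analysis stratified by donor.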